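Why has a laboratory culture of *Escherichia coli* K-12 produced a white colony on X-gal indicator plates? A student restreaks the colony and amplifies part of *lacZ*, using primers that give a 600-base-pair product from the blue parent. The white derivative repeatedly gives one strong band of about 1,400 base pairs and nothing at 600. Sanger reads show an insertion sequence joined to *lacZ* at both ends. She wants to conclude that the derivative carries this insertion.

PCR product grows from whatever template is available, approximately as N = N₀E^n before the plateau, where N₀ is starting copies, E is the amplification factor and n is cycle number.

With E near 2, a thousandfold shortage costs only ten cycles. When an isolate from a mixed community lacks the target, stray template can therefore amplify unopposed, and proving carriage requires copies per genome or genome sequencing.

Here, however, the primers flank the insertion and also amplify the uninterrupted locus. The two templates compete, giving

long product / short product = (L₀/S₀) × (E_long/E_short)^n,

where L₀ and S₀ are their starting copies.

Suppose the insertion were merely a trace among parental genomes, with L₀/S₀ at most 0.001. Longer products generally amplify no better, so the last factor is at most about 1. The short band would then dominate at least a thousandfold in molecules.

She sees only the long band, so the interrupted locus has replaced the parental one. The usual reading holds without qPCR. She should align both junctions to *lacZ*, record the position and report the insertion.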